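Four subunits, says a quick glance at the sizing column, and the published crystal structure agrees. Yet the protein may have six. Compact assemblies, and those that come apart during the run, emerge where lighter ones are expected. Different molecules can share an exit time, so arriving on schedule is weak proof of identity.

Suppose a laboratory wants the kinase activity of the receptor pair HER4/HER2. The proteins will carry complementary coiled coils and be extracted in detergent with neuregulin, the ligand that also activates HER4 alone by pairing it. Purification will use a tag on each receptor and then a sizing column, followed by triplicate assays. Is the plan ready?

Here too, one peak has two possible occupants, and their signals would be pooled under the expected name. HER4 paired with itself is about as large as HER4 paired with HER2. If it is present and more active, the mixed pair will look too fast; if less active, too slow.

For HER4 this is only a suspicion. But limited evidence from its relative EGFR shows that the same safeguards can leave about one EGFR homodimer per EGFR/HER2 pair, by an unknown route. The plan therefore needs a composition measurement. Weighing the complexes, which exposes six subunits posing as four, helps less when masses are similar. Instead, determine the HER4:HER2 molar ratio by quantitative mass spectrometry: pure pairs give 1, and an equal mixture gives 3. In EGFR, replacing a contact loop called the dimerization arm disrupts self-pairing while sparing HER2 binding and phosphorylation. If HER4 is in excess, develop and validate its own selective mutation before assigning the activity.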